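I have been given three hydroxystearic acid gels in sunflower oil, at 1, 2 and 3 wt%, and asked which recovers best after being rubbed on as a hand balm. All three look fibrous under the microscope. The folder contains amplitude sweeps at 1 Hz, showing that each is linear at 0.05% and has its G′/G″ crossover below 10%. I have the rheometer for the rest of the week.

My first thought is to break them at 100%, comfortably past every crossover. But that only guarantees flow. The fibres might remain largely intact and reconnect, while rubbing imposes far larger strains and could damage them for good. I could end up recommending a balm that stays runny on skin.

So I need to reach about 700%. For each fresh gel I will establish G′₀ at 0.05%, then apply 100%, 200% and so on to 700%, each for 3 minutes followed by 30 minutes at 0.05%. I will calculate 100 × recovered G′ / G′₀, since dividing by the previous step would disguise mounting losses.

To separate amplitude from history, I will cycle new loadings three times at 100%, at 700% and wherever recovery dropped to half, with 10 minutes of shear and 50 of rest. If G′ is still climbing, every run gets longer rests. I will check low values for edge damage and repeat them on roughened plates.

My report will give both strains and their timings, but the severe result will lead the ranking. That ceiling rests on few gels, so I will watch where mine actually fail.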